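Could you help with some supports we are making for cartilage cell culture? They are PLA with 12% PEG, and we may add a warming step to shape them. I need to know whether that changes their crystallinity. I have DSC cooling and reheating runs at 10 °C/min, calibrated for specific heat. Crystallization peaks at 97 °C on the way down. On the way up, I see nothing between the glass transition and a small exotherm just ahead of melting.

Treat the crystals from cooling as α, and treat only those added by warming as α′. Your low peak and small exotherm make α′ throughout look natural, but PEG allows α below 100 °C. The exotherm can arise from α′ that builds too gradually during heating to give a peak. Calling everything α′ could exaggerate your starting crystallinity by almost a third.

First, integrate each run's excess over the blend's liquid heat capacity, starting in the melt. Normalize to actual PLA content, remembering that PEG can exude, to obtain H(T). The two runs must match just above the glass transition.

Next, calculate the reference enthalpies in J/g, with T in °C. These are A = 45.7 + 0.74T − 0.0011T² for α and B = 20.9 + 0.74T − 0.0011T² for α′.

Your starting crystallinity, X, is the highest H/A during cooling. The gain on warming is (H − XA)/B. Past the exotherm, total crystallinity is simply H/A.

Finally, since diffraction evidence does not cover your exact formulation, take X-ray patterns while warming. New α′ appears as low-angle shoulders on the α reflections.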